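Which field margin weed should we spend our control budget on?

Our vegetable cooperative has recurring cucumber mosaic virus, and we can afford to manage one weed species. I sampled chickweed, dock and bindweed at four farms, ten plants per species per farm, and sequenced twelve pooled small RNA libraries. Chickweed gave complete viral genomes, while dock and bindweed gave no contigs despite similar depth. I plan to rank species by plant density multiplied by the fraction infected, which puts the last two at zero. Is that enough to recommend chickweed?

Best answer: Your ranking rests on two zeros that you have not measured. Viral small RNA yield depends on the host's silencing response as well as the amount of virus. Dock or bindweed could be mostly infected and still give no contigs, and chickweed's signal provides no detection limit for them. Step 4 below is the one most likely to change your decision.

1. Locate the individual extracts. If you pooled everything, resample and keep part of each extract separate.
2. List candidate viruses from all your contigs and earlier local surveys. Make sure your database includes recently described regional viruses.
3. Map each library to each candidate. Record contigs, coverage and reads per million (mapped reads ÷ total reads × 1,000,000). One working rule flags any two of a contig, over 200 reads per million and over 60% coverage. Falling short does not demonstrate absence.
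4. Run RT-PCR for every candidate on all twelve pools, including dock and bindweed. First check the primers against your assemblies.
5. Include positive and negative controls. Sequence the amplicons, since host sequences can produce convincing bands, and re-extract unexpected positives.
6. Test the ten plants behind each RT-PCR-positive pool. Calculate positives ÷ plants tested, with a binomial interval, by species and farm. Chickweed needs this too, because a complete genome could come from one plant.
7. Where the methods conflict, plot viral read lengths. Plentiful 21–22 nucleotide reads across the genome support active silencing, but sparse, mixed-length or 24-nucleotide reads also occur in RT-PCR-positive pools.

Now multiply density by prevalence, carrying the uncertainty through. If the ranges overlap widely, sample more before committing the budget.

There is too little evidence to apply a standard correction for missed infections, so without RT-PCR, leave the numbers infected undetermined and the species unranked. Also remember that detecting RNA proves neither replication nor transmission to your crops.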